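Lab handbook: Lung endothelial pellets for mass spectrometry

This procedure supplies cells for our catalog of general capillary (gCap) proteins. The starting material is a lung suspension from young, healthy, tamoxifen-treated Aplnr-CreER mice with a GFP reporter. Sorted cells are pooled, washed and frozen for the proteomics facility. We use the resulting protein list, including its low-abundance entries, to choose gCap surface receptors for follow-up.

1. Begin with viable single CD31⁺ GFP⁺ cells lacking CD45, EpCAM and Ter119, and label them "gCap-enriched." Histology places about one labeled cell in twenty-five in arteries or veins, including major ones. Tiny vessels may escape that count, and it does not measure sort purity.
2. For catalog samples, test CD157 exclusion followed by Kit-high selection. These candidate gates aim to reduce venous and arteriolar carryover, which matters because a faint receptor signal could come entirely from those cells.
3. Place the gates using fluorescence-minus-one controls, since staining may be graded.
4. Validate before pooling. Extract RNA from starting, retained and discarded fractions, and require depletion of Slc6a2, Amigo2 and Gja5 with Aplnr preserved. This step matters most, because rerunning cells through the sorter only shows that they meet your gates.
5. Do not accept Gpihbp1 expression or ACKR1 exclusion as a shortcut. Labeled venules share Gpihbp1, while ACKR1⁺ veins mostly lack GFP already.
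6. If separation is poor, keep the "enriched" label and locate each shortlisted receptor in sections, because a lysate cannot reveal its source.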